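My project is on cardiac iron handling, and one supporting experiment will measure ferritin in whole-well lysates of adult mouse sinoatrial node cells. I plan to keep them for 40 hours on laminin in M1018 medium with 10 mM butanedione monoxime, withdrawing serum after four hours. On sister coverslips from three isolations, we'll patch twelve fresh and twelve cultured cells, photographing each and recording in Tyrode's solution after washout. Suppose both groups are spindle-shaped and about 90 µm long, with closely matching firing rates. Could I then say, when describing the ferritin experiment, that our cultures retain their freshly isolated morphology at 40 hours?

Butanedione monoxime suppresses contraction and affects ion channels, but you record after washout, and matching firing rates would argue against a large lingering effect. Sister coverslips are reasonable stand-ins for the wells, and three isolations guard against one unusually good preparation. Twelve cells per group can also give a fair estimate of length for the kind of cell you patch.

The difficulty is how a cell gets into those twelve. Over 40 hours, mostly without serum, a plated cell may stay spindle-shaped, round up, flatten and spread, or detach. Detached cells leave with the medium, but everything still attached enters your ferritin lysate. At the rig, you will naturally choose cells that look like healthy sinoatrial myocytes, and their spindle shape is largely how you recognize them. You could therefore obtain the same photographs, lengths and firing rates whether nine in ten attached myocytes had kept their shape or only one in ten. Patching more cells would not help, because the feature you want to demonstrate is also the one used to select them.

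Beside a whole-well measurement, readers will take “our cultures” to mean the population that supplied the ferritin. That matters because stressed or remodelled cells may handle iron differently.

So no, on those data the statement risks describing a well-preserved minority as the whole culture. You could say that the cells selected for recording had similar morphology and firing rates. To make the broader claim, photograph randomly chosen fields from each isolation when fresh and just before lysis, and score every attached cell for shape and length, keeping the sentence only if those distributions agree.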